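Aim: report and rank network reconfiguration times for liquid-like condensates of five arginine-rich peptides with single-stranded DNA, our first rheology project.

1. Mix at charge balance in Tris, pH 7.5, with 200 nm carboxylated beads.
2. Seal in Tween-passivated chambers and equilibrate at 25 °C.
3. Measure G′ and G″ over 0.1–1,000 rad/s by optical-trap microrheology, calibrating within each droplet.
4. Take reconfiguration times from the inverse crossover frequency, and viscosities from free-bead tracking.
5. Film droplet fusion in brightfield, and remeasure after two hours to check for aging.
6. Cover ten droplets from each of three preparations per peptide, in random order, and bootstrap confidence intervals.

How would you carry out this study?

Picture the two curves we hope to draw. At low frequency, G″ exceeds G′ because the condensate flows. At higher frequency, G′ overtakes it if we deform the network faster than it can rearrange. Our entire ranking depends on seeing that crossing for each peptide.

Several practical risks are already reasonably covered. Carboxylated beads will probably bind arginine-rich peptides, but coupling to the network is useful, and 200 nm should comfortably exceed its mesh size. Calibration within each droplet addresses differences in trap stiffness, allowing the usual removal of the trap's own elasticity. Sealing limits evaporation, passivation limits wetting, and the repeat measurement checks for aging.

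But would even a clean crossing give us the time we want? That picture assumes one relaxation process. Peptide and DNA chains can also relax by changing shape, well before they exchange partners. If this faster motion supplies an appreciable share of the viscosity, it holds G″ above G′ long after the network has stopped keeping up. The curves then cross near the fast rate, and the inverse crossover can be severalfold to over tenfold too short. Our five peptides need not divide their viscosity alike, so their order is at risk too. Replication would simply reproduce the bias.

I would collect the data as planned, then fit both moduli simultaneously with one and with two Maxwell modes, choosing by residuals and an information criterion. Where two are needed, the slower time is the one to report and rank. We should bootstrap that time and treat it as unresolved if its inverse falls outside 0.1–1,000 rad/s.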